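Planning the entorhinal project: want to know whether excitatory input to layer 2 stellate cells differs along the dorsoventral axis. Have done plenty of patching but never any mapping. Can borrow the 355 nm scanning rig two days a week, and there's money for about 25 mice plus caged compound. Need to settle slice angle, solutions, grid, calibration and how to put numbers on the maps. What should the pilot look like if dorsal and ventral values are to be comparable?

Use 350 to 400 µm parasagittal slices, which hold both levels, and alternate dorsal and ventral recordings, noting distance from the dorsal border. Spend three mice on setup and five on calibration and pilot maps, saving the rest.

Recirculate 10 ml of ACSF with 0.2 mM MNI-glutamate, 4 mM calcium, 4 mM magnesium and 5 µM CPP. Hold at −70 mV with potassium gluconate, confirming stellates by their sag. Repeat a pia-aligned 16 × 16 grid at 60 µm spacing three times.

Above all, calibrate both levels, because excitability varies dorsoventrally. Starting at 20 mW for 1 ms, match cell-attached spiking in each source layer, using the mapping solution without GABA blockers. Flashes also fire parvalbumin interneurons, whose stronger dorsal inhibition might suppress presynaptic spikes and make dorsal maps read low. If spiking won't match, consider silencing them with halorhodopsin during flashes.

Measure baseline-subtracted charge from 7 to 50 ms, excluding direct responses identified in TTX, and compare layer totals within mice. If fills show unequal truncation, try horizontal slices.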